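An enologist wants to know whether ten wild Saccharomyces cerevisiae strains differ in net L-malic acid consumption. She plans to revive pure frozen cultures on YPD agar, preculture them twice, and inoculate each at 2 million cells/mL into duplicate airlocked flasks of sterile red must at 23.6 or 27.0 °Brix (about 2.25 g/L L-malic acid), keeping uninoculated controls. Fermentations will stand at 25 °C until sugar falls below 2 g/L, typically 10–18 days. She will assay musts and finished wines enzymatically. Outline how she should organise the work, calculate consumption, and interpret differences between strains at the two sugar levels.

Ten strains, two musts and duplicate flasks give 40 fermentations, plus uninoculated controls for each must. Precultures should be matched in age, fill volumes kept equal, and progress followed by weight loss. Each wine should be sampled when its sugar is confirmed below 2 g/L, then clarified and frozen, since further time on lees could alter malate.

Lactic acid bacteria could in principle remove malate that would be credited to the yeast. However, they would need to reach roughly a million cells per mL to matter. Sterile must, pure cultures and airlocks leave no credible source, and rising ethanol would hinder any stray cells, so this is unlikely. A second consideration is that 27.0 °Brix yields roughly 16% alcohol, which could stall a less tolerant strain. The sugar endpoint will reveal this, and any such flask should be reported separately with its residual sugar.

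The plan is sound. Net consumption is the measured initial L-malic acid minus the final concentration, corrected for any change in the matching control, and can also be expressed as a percentage of the initial value. For example, a fall from 2.25 to 1.80 g/L is 0.45 g/L, or 20%, while a negative value means net production. A two-way analysis of strain, sugar level and their interaction will show whether strains differ consistently or respond differently to the richer must. Differences exceeding flask variation can be attributed to the yeasts, with the sugar effect understood to include the accompanying higher ethanol and any longer fermentation.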